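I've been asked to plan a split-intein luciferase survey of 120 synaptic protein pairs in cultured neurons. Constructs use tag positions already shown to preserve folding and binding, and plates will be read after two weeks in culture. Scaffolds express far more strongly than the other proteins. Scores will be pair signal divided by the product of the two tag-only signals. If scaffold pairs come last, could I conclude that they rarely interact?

The usual objection would be that tagging has damaged the proteins, but these tag positions are already validated.

What bothers me more is that the losing group would also have the largest denominators. Dividing assumes that the unwanted signal grows in step with the reference, and anything that grows more slowly gets pushed down where the reference is large. I know this from RNA sequencing, where scaling by total reads makes a gene that lags behind those totals seem to decline in deeply sequenced samples.

Here the tag-only product stands in for sequencing depth, and background light for the lagging gene. This assay's background can be markedly less than proportional to the product. I don't know the slope in neurons, but if it is shallow there too, scaffolds could finish last merely for being plentiful, and I'd be dismissing real partners.

So I'll add dozens of presumed non-interacting pairs to the same experiment, including scaffolds with abundant non-synaptic partners so that the calibration reaches the top of the range. I'll regress log signal on log product for those negatives only, where a slope well under one would reveal overcorrection. Even a pair sitting on that line could be binding undetected, so I'll report such pairs only as not detected. Each candidate's score will be its distance above the line, and scaffold pairs exceeding the negatives' 95th percentile will count as hits wherever division would have placed them.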